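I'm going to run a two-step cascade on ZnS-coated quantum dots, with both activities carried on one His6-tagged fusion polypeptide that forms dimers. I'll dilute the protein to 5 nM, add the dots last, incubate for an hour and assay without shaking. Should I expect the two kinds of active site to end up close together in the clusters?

Adding particles last resembles a recipe that can cost flux. Proteins bind these surfaces fast and tightly, so when different species are present, their arrival sequence probably picks their neighbours. For separate enzymes, additions 10 minutes apart in pathway order can beat premixing, reverse order can do worse, and fresh dots before each enzyme can help further. Findings vary, so people with separate enzymes should compare for themselves.

All of that requires at least two proteins to put in order. You have one, and every copy brings both activities to the same spot. Expect them to be close, although proximity alone doesn't guarantee channeling. Dilute the fusion, add your dots and incubate as planned.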